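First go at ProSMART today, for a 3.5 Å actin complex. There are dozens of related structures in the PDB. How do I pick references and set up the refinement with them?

Pick one to three well-refined structures in the same conformational state as yours, ideally better than 2.5 Å. Actin is so conserved that state and model quality matter more than identity, so match monomeric versus flattened filament form first, then nucleotide and binding partner. Superpose the candidates on your model, favour those with low RMSD and use their PDB-REDO versions where available. Give each partner protein its own reference, or ProSMART hydrogen-bond restraints if none exists.

After rigid-body refinement, run prosmart -p1 model.pdb -p2 reference.pdb and give the resulting restraint file to REFMAC, or select the reference in the CCP4i2 refinement task. Start with 40 cycles, automatic X-ray weighting, EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02, EXTERNAL DMAX 4.2 and local NCS if you have multiple copies. Set MAKE HYDROGEN NO, as riding hydrogens tend to raise Rfree slightly in REFMAC at this resolution. That may not hold for every complex or version, so compare paired runs if clashes persist.

Leave jelly-body off initially, as it resists movement towards the reference, and add it at sigma 0.02 if refinement is unstable. Follow with 20 cycles of jelly-body at sigma 0.01 without the ProSMART restraints, so the model relaxes into your data.

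Then try half and double the external weight, keeping the same free flags and comparing Rfree, Ramachandran statistics and difference maps. Remove restraints wherever your density clearly disagrees, looking particularly at the D-loop, C-terminus and interfaces. Many actin structures carry mutations or labels that disturb those regions.

If no reference stands out, give your shortlist to LORESTR in CCP4, which tests references and protocols automatically and is a good way to get a first baseline.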